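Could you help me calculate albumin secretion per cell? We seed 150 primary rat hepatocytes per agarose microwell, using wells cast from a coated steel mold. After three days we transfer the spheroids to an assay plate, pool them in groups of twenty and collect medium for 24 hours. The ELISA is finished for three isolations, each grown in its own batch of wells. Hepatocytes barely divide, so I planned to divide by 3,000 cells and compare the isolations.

Establish the denominator first, because 3,000 is the most your pools could have started with. Mold removal can leave damaged walls that physically hold cells, despite the coating and the non-adhesive gel. Roughly 10–50% can be caught, and most of those may still be there when you transfer on day three. If half stay behind, secretion per cell comes out at half its true value, and differences between castings could pass for differences between isolations.

1. Seed spare wells from each casting. Determine delivery, D, by counting about ten dispenses of gently stirred suspension.
2. Just before transfer, focus through the full depth of several wells per batch, starting at the rim. Count all cells outside the spheroid, W. A fluorescent label helps. Give this step the most care.
3. Calculate incorporated cells as N = D − W and the collected fraction as N/D.
4. Cross-check with nuclear counts in a few young aggregates, allowing for binucleate hepatocytes.
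5. Divide the albumin released in 24 hours by 20 × N. Report seeded and incorporated numbers separately, including standard deviation, wells examined and timing.

Should collection prove poor or uneven, consider casting without a mold. Fill a 96-well plate with 100 µL per well of 1.5% agarose at 40 °C. From a flat-tipped, 260 µm bore needle centered 3 mm above the surface, apply filtered 25 °C air at about 10 L/min for 30 seconds. Balance flow against distance, since a weak, distant jet leaves no proper hollow and a strong, close one shakes the liquid. Confirm under the microscope that your hepatocytes reach the bottom.

Evidence for the size of the loss is limited, so it cannot supply a correction for your finished assays. Express those per cell seeded and state that incorporation was unmeasured. Use D as the cell number once you have seen that the walls are essentially empty.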